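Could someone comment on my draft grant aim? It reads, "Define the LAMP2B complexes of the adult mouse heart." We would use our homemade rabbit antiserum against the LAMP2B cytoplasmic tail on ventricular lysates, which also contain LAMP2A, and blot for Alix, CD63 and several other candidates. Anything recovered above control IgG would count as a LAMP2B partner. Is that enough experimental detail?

Add a test of which isoforms your antiserum captures. The commercial tail antibody ab18529 precipitates substantial LAMP2A from human lysates, which probably accounts for the faint CD63 and Alix in its pulldowns. Your serum could share that weakness, and IgG alone would not reveal it.

Propose parallel antiserum, anti-LAMP2A and IgG pulldowns, blotting input and eluates for candidates and specifically for LAMP2A. Should LAMP2A exceed background with your serum, propose trying hearts lacking only LAMP2A, with LAMP2B and the candidates confirmed present. Write into the aim that shared partners from mixed pulldowns stay unassigned until then.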